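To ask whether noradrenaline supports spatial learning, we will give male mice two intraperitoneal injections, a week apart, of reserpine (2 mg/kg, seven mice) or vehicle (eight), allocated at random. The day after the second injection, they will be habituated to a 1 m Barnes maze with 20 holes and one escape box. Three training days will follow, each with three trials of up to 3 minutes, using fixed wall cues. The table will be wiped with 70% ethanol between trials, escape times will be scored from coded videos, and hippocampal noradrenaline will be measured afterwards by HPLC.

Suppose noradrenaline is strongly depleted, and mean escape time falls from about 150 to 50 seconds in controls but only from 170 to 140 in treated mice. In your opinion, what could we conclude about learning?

Escape time reflects learning only if the groups are similarly able and willing to cross the table and enter the box. Reserpine makes that unlikely. It irreversibly blocks the vesicular monoamine transporter, depleting dopamine and serotonin along with central and peripheral noradrenaline. At 2 mg/kg it can be expected to cause marked inactivity and reduced motivation, and recovery takes days to weeks. Training falls only two to four days after the second dose, well within that period.

These effects could account for the whole result. A mouse that knows where the box is but barely moves will still record a long escape time. The treated animals are already slower at the start, and their mean of 170 seconds is so near the 180-second limit that many trials must be timing out, which also hides improvement. Random allocation, cleaning and coded scoring do not help here, because the slowing comes with the treatment. HPLC confirms that noradrenaline fell, but cannot show that its loss caused the behavior.

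The videos could be scored for speed, immobility, wrong holes visited before first reaching the target, and search strategy, although mice that hardly explore will give little usable information. A visibly cued escape trial would test ability and motivation, and a probe trial without the box would test memory for its location. Attributing any deficit to noradrenaline would also need a more selective manipulation, such as DSP-4 or locus coeruleus silencing, with mobility confirmed to be normal.

As it stands, we could conclude that controls improved and that reserpine impaired maze performance. We could not conclude that treated mice learned less, or that noradrenaline supports spatial learning.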